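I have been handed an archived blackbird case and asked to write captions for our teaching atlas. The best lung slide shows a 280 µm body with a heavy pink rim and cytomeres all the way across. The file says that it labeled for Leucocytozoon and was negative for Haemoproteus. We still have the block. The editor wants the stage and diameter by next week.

My first instinct is to write "megalomeront" from the size, rim and cytomeres. But a vessel stuffed with ordinary meronts would give me all three, and I would be teaching students to mistake its wall for a capsule. A trichrome could color either, so that won't help.

I need to know what the rim is. I'll request neighboring 2 µm sections for H&E, the probe and alpha-smooth muscle actin, using normal lung vessels as my staining control. Actin alone won't convince me, since capsule myofibroblasts can label too. I also want lining cells, red cells inside an intact wall, and branches leading toward capillaries. Deeper levels may reveal a central body, the enlarged host nucleus.

If stain and anatomy both indicate a vessel, my caption will say "intravascular meront cluster," with 280 µm given as the cluster's diameter. One enlarged cell with a central body earns "megalomeront." Failing either, I'll write "stage undetermined." These criteria have little evidence behind them, so I'll make sure the features hold across levels.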